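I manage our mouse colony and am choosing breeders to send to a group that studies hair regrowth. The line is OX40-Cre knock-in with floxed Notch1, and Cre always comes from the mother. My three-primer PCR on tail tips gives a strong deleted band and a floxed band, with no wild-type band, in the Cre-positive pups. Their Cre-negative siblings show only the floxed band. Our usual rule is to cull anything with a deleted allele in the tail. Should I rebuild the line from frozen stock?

Keep the pups, because this is the pattern to expect from correctly bred flox/flox animals. OX40-Cre recombines in much of the normal epidermis and in hair follicles, and a tail tip contains plenty of both. Keratinocytes supply the deleted band, while dermis and other deeper tissues supply the floxed band. A rebuilt line should look the same.

This explanation is inferred from the driver's activity in skin, so verify it:

1. Sort B cells from the intended breeders and repeat the PCR. An inherited deletion will appear strongly there, whereas deletion confined to skin and T cells will not.
2. Continue testing Cre-negative siblings. Their clean results already argue against inheritance.
3. Run sorted keratinocytes and T cells to establish where this allele recombines.
4. Keep transmitting one Cre copy maternally, since recombination is frequent in the male germline.

Tell the receiving group to regard these mice as knockouts in both keratinocytes and T cells. To attribute hair regrowth to T cells, they will need to transfer marrow or purified T cells into Cre-negative hosts.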